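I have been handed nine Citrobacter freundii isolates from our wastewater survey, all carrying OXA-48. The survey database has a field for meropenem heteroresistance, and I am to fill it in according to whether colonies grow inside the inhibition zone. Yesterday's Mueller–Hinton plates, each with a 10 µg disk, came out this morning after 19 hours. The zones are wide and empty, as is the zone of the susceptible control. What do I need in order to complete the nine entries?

For now, I can only enter "undetermined". A surviving minority may be too slow to make visible colonies overnight, however wide the zone. These plates need to reach 40 hours before I call any of them negative.

First, I will measure the diameters, record the zero colony counts and take photographs. Any susceptibility category must come from today's diameters.

Then the same plates go straight back to 37 °C for another 21 hours. The control goes too, because I need to know whether fading meropenem alone could let cells grow. If its zone stays clear, that explanation is unlikely. If it does not, I repeat the run.

At 40 hours, I will compare each zone closely with its photograph, since there may be very few colonies. Discrete colonies that prove to be C. freundii make the isolate positive, and I will note when they appeared. Only a zone that is still empty is screen-negative.

If we have avibactam, I will also set up plates with a plain meropenem disk and one holding 10 µg meropenem plus 5 µg avibactam, with a control and both readings. Colonies around the plain disk only would suggest dependence on an avibactam-sensitive enzyme. I should judge by colonies, as the diameters may barely differ. This check would not apply to a metallo-beta-lactamase producer.

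Each entry needs its incubation time, with carbapenemase status kept separate. Even a negative could hide cells rarer than about one in 100,000.

The evidence for 40 hours as the best duration is thin, and local destruction of the drug might contribute to late growth. To be firm about a positive, I will compare the colonies' minimum inhibitory concentrations with the parent's and run population analysis profiling. I must do that promptly, because resistance can fade on drug-free agar.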